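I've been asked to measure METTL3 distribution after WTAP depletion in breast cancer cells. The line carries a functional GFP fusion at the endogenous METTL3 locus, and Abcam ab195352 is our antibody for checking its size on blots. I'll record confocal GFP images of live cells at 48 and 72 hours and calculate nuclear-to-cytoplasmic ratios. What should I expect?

The obvious objection is overexpression, but this fusion is made from the native locus. I'm more interested in whether a protein remains equally detectable after changing partners and compartments, since a covered binding site makes it seem to vanish. ADAM10 on dying T cells nearly disappears to one antibody, probably because its site tips against the membrane.

METTL3 may do something similar. Staining with ab195352 largely misses its cytoplasmic pool despite knockdown validation, which is why immunofluorescence needs Proteintech 15073-1-AP, backed by fractionation and tag staining.

But masking requires a probe that has to bind, and my images involve none. GFP supplies its own signal, and the antibody only touches the blot. If depletion works, I expect the cytoplasmic share to rise and the ratio to fall. I'll image as planned, subtract background and report both compartments with the ratio.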